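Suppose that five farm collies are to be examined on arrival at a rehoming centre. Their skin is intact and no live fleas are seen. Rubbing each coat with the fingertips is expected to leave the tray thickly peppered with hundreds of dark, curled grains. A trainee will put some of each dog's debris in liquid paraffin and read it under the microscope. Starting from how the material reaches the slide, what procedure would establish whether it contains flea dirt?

The planned microscopy will do, and we can see why by following the material.

Fleas feed on blood and leave droppings in the coat. Brushing dislodges some of these, a portion of the debris reaches the slide, and the reader must then recognise characteristic particles. A positive result therefore needs dirt to be both present in the portion and noticed.

When a dog carries only a trace, the portion may hold one fragment or none. It is mainly in such lightly contaminated brushings that another procedure, wetting debris on blotting paper and looking for reddish halos, reads positive more often than microscopy. A halo may be easier to notice than a fragment in oil, or some extra halos may come from bloody crusts.

Now consider hundreds of grains per tray. If they are flea dirt, any reasonable portion will contain many, and overlooking a few changes nothing. Whichever explanation holds for trace samples, either test suffices for heavy contamination. The procedure follows directly.

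1. Brush each dog's whole body vigorously over a freshly cleaned tray, so that the debris belongs to that dog.
2. Remove the hair and keep out any bloody crusts, leaving the loose grains.
3. Place a portion containing plenty of grains in liquid paraffin, and cover it with a 22 × 22 mm coverslip.
4. Scan the mount at ×40 for dark red, comma-shaped or round particles. This is the step that identifies the material, since dark grit on a tray could also be soil.
5. Record the dog as positive when those characteristic particles are present.

Once the slide shows characteristic dirt, a halo on paper adds nothing to the answer. The trainee should mount the collies' samples as planned and report from the microscope.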